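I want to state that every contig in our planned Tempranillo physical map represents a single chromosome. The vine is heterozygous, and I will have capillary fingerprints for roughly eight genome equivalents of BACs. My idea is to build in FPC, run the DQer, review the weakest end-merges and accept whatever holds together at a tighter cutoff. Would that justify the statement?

It wouldn't. Grapevine chimeras can predate end-merging and leave the DQer still rich in questionable (Q) clones, and most hold even at 1e-60. Both my checks could pass them.

I need markers or paired end sequences along the contigs. Since labs get differing results, I'll test whether my contigs with roughly 20% or more Q clones are chimeric more often than low-Q ones, matching size and anchor count, before sorting inspections that way. Regardless, I'll split contigs where at least two clones anchor to each of two chromosomes.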